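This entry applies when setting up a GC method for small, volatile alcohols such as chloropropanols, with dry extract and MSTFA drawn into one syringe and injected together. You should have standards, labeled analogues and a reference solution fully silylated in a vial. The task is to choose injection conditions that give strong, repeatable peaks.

1. Start the inlet at 100 °C. The customary 200–250 °C probably expels MSTFA, which boils near 130 °C, before it finishes reacting.
2. Scan above and below that setting, because experience across labs is inconsistent. Compare absolute areas per amount injected with the reference, as labeled ratios hide losses.
3. Where possible, ramp from 60 to 250 °C at 2 °C/s, splitless for 120 seconds, to allow more time for reaction and transfer.
4. Quantify against labeled analogues, because yields stay below about half at fixed temperature and remain incomplete with ramping.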